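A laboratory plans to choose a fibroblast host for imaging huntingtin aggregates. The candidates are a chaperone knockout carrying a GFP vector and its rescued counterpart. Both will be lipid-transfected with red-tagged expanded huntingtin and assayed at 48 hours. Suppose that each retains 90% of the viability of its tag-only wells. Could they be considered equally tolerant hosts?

Each percentage is measured against cells that have also been made to do something. When that demand causes the same injury as the treatment, only the excess registers. Thus flies expressing an inactive neuronal silencer can already behave abnormally, and using them as the baseline understates the deficit in silenced animals.

Here the tag may kill the vector-bearing, proteostasis-deficient knockout while sparing the rescue. If it halved survival, the matching scores would conceal overall viabilities of 45% and 90%.

Equal tolerance therefore cannot be concluded. Include wells given reagent without DNA for each line, and divide tag-only, non-expanded and expanded huntingtin viabilities by that value. Accept the matching ratios only if the tag scores near one in both lines. Otherwise, choose the host on its reagent-normalised survival.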